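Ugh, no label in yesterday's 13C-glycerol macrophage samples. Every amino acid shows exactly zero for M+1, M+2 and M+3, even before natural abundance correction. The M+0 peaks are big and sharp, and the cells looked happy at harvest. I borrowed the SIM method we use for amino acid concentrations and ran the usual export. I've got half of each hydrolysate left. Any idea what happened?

Your SIM method almost certainly never recorded the heavier ions. A concentration method usually monitors just a quantifier and a qualifier or two per amino acid. Even unlabelled material has a clear natural M+1 peak, so exact zeros cannot mean failed labelling. Your label may well be there.

Open one raw file and look at the acquired ion list. If M+1 to M+3 are missing, you need to reinject. If they are present and show peaks, the export is responsible, through missing compound table entries or an area threshold, and you only need to reintegrate.

For the rerun, copy the method and monitor every mass from M+0 to at least M+n, where n is the number of amino acid carbons in the fragment. If you use TBDMS derivatives, good M-57 windows are m/z 260 to 265 for alanine, 246 to 250 for glycine, 390 to 395 for serine, 418 to 424 for aspartate and 432 to 439 for glutamate. Use dwell times of around 10 to 25 ms, aiming for at least 12 points across each peak. With signals as big as yours, full scan is a reasonable alternative.

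Try yesterday's vials first if they stayed capped and dry, and keep the remaining hydrolysate for fresh derivatisation if they have deteriorated. Before injecting samples, take an unlabelled standard all the way through the export. TBDMS alanine should give an M+1 of roughly 23% of M+0, and near zero enrichment after correction. Dilute or increase the split if M+0 saturates, since that inflates apparent labelling.

Look at alanine and serine M+3 first, as they are closest to where glycerol enters metabolism. Expect modest enrichment, because pre-existing protein dilutes the label. If you then see only natural abundance, check whether the medium contained glucose. In Listeria-infected J774A.1 macrophages, even 2.5 mM can prevent labelling from glycerol, possibly by blocking uptake. Your cultures may differ, so grow them with glucose, then compare 20 mM labelled glycerol with and without it, for only about six hours because prolonged withdrawal harms the cells. Also check free metabolites such as glycerol 3-phosphate in that experiment, since they label much sooner than protein.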